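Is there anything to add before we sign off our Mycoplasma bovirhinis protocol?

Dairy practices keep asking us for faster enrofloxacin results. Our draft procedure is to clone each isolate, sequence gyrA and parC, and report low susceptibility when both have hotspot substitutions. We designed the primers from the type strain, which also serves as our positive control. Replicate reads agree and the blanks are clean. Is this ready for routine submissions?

Add a separate reaction for parC′ and run it on every isolate. This divergent homolog occurs in most Japanese isolates examined, usually together with parC, and often carries the only Ser80 substitution. Your draft could miss about half the mutants while producing reproducible wild-type reads, and your control would never reveal it.

Locate parC′ in field genomes by tblastn with ParC, using genetic code 4. For each homolog, design a 450–550 bp product spanning codons 67–87 in Escherichia coli numbering, with primer 3′ ends on distinguishing flanking bases. Verify both products by sequencing an isolate with both genes, and make that your control. Keep the cloning step, as M. verecundum can cross-amplify.

Report low susceptibility when a GyrA Ser83 substitution accompanies a Ser80 substitution in either homolog. Reserve higher susceptibility for isolates whose homologs are all wild type, and reject tests where neither amplifies. Other patterns need minimum inhibitory concentrations (MICs).

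Before launch, compare calls with MICs, especially for parC′-only mutants and predicted susceptible isolates. The evidence is associative, local frequencies may differ, and clinical breakpoints are not established.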